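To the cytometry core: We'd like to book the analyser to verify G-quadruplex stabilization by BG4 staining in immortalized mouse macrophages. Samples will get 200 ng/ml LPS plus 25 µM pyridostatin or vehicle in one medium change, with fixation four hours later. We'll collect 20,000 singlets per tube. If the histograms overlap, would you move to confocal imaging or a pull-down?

Every tube on your list contains an activator as well as the test treatment. If two treatments jointly remove the state you want to detect, changing detectors won't bring it back.

In these macrophages, simultaneous LPS wipes out the pyridostatin-induced BG4 rise by both flow and microscopy, even while cytokines are suppressed. The reason is uncertain, though transcriptional shutdown has been suggested. Limited evidence shows a similar loss in an antibody-independent pull-down, where an LPS reference can even make the ligand seem to reduce quadruplexes. You could collect three misleading answers.

Please keep the booking and add two tubes without LPS, one with vehicle and one with 25 µM pyridostatin for four hours. Make those your primary comparison. Bring three independent preparations, and we'll calculate treated over vehicle mean fluorescence for each. A ratio consistently above one supports stabilization, whatever the LPS tubes show.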